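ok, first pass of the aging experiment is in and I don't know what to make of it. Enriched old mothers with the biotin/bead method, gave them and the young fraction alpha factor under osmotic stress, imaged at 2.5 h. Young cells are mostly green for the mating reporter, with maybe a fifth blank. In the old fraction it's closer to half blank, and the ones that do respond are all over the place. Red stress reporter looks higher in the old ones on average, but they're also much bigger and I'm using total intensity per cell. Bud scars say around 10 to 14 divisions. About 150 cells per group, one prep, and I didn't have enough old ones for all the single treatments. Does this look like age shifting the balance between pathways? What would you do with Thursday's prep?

It could be, but my best bet is that old cells respond less well to pheromone regardless of stress. You need old cells with pheromone alone to separate that from a shift in balance. Dead cells are the other suspect, especially if you used sorbitol, which can kill even young cells when combined with high-dose pheromone. A fifth versus half is beyond counting noise, though it's still one prep.

Before Thursday, redo red as background-subtracted mean intensity and compare cells of overlapping size. The increase may well disappear. Then plot green against red per cell. Blanks with high red fit a tradeoff only if they're alive, because dead cells stop making reporter and can fluoresce red on their own. Blanks low in both suggest sick cells or poor expression.

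For the prep itself:

- If you used sorbitol, switch to 0.5 M KCl, which is usually better tolerated with pheromone. Old mothers may differ, so check survival in both age groups.

- Split the old cells four ways: untreated, pheromone, stress and both. Small glass-bottom wells coated with concanavalin A need only a few thousand cells each. Aim to score 100 to 150 per condition, and if you're short, keep pheromone alone and both, using their time-zero images as baselines.

- Put young cells through the same labeling, beads and magnet, and give both groups about an hour to recover in medium, since handling can itself cause stress.

- Image at zero and every 30 minutes out to four hours, recording budding. Cells past Start must finish the cycle before responding fully, so slower old mothers could look blank at 2.5 hours. The first frame also captures their higher autofluorescence.

- Finish with a viability stain that avoids your reporter channels, such as methylene blue, and then calcofluor, so that you can link each response to scar count. Exclude dead cells from both reporter measurements and report their fraction.

If old cells are equally impaired with pheromone alone, it's a general loss of responsiveness. If they catch up later, it's timing, and if the gap disappears among live cells, it's viability. If stress removes a larger proportion of responders in live old cells than in young, and their size-corrected red induction holds up or rises, you have a case for a shifted balance. I'd want that in three independent preps before believing it.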